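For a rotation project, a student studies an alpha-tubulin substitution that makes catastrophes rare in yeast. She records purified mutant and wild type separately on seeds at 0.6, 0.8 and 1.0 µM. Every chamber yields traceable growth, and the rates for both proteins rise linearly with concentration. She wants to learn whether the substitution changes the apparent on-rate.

Compare the two pure proteins directly using the existing measurements.

1. What should she calculate? She should fit rate against concentration as v = kC − b and compare the slopes k, with their uncertainties.

2. When would this design fall short? It would fail if the mutant assembled in solution at these concentrations and gave no measurable seeded growth. That would call for dilution, then blending with wild type if necessary.

3. Why can she proceed here? Her mutant grows measurably and linearly over the same range as wild type, so neither remedy is needed.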